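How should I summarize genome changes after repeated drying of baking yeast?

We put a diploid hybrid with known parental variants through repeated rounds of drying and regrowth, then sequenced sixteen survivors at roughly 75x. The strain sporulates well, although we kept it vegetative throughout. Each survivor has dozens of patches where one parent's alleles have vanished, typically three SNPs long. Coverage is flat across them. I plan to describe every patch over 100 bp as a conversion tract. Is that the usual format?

Filter by number of SNPs, starting at ten in a row before any merging. Length in base pairs tells you little about support, since a compact patch may contain many markers and a long one only two.

Three-SNP patches can simply be wrong diploid genotypes. The same reads often cover all three sites, so their agreement is weak evidence, and unique mapping and indel realignment do not remove every shared error. Flat coverage cannot show that an allele is gone.

Since your strain sporulates, dissect a complete tetrad from each of several survivors and sequence all four haploids, which are easier to genotype. If the supposedly vanished allele turns up in one or two spores, the patch was false. Bin the tested patches by SNP number and work out the false fraction per bin. Your cutoff is the smallest number from which every bin upward is clean. This matters because ten comes from a narrow base, and your caller may do better or worse.

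Use that cutoff for all sixteen survivors. Call smaller patches unconfirmed, and describe your count as conservative.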